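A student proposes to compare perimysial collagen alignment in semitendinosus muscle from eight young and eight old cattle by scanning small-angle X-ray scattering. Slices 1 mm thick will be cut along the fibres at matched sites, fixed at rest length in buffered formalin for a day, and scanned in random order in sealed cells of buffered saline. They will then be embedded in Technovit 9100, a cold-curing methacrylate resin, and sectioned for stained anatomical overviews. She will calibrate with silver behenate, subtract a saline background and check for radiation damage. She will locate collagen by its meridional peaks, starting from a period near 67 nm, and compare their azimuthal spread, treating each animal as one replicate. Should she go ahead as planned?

Her measurement depends on collagen still having a regular axial repeat when it reaches the beam. If preparation erased that order, the fibres could look perfect in a stained section and yet be invisible to her peak search. Worse, young collagen, with fewer mature crosslinks, might suffer more and create a false age effect.

I can imagine that happening through dehydration, solvent exposure and resin infiltration, which can disorder the repeat and alter its electron density contrast. But she embeds after scanning, so Technovit cannot affect the scattering data. Shrinkage in the sections matters little when they serve only as anatomical overviews.

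That leaves formalin. From general knowledge of collagen, I expect aldehyde fixation in a wet, buffered state to preserve the banding, perhaps with small changes in spacing and relative peak intensity. She uses 67 nm only as a starting value and measures angular spread, so neither change should hurt. The sealed saline cells prevent drying during the scan.

Might she mistake muscle for collagen? Myofilaments have their own reflections, and one myosin order lies near collagen's third. However, collagen gives a whole series of orders at a different fundamental spacing, and perimysium forms concentrated seams between fascicles that a scan should distinguish. I don't see misidentification as a likely source of an age difference.

The spread could also reflect handling, since the perimysial network reorients as muscle lengthens or shortens. She has dealt with this by fixing at rest length and cutting along the fibres at matched sites. A millimetre of tissue will superimpose some layers, making this a projected alignment, but the geometry is the same in both groups. Random order and her damage check cover drift and beam effects, and the animal is the right replicate. Eight per group may miss a subtle difference, which her confidence interval will show.

Intact, measurable collagen is much the likelier outcome, and I am quite confident in the design. She should go ahead as planned.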